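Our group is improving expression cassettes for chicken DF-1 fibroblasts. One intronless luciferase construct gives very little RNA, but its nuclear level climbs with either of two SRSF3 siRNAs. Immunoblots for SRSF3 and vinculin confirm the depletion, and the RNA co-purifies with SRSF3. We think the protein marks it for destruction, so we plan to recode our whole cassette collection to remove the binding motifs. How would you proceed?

Hold the large order until you know whether the siRNAs weakened nuclear decay generally. SRSF3 depletion in HeLa cells brings down the exosome adaptor NEXT, made of RBM7, ZCCHC8 and MTR4. If that happens in your fibroblasts, luciferase RNA could accumulate whether or not SRSF3 binds it, and recoding might gain you nothing. Two agreeing siRNAs cannot exclude this, since both would cause the same downstream loss.

The priority is to repeat your immunoblot with those three proteins and RRP40 added. The HeLa observation may not carry over to birds, so use antibodies that recognize the chicken proteins and quantify against a dilution series of control extract. In parallel, measure an unrelated nuclear exosome substrate, such as a promoter upstream transcript that you confirm rises on RRP40 knockdown. Normal protein and substrate levels would make collateral loss unlikely, whereas reduced NEXT leaves both routes open.

Then recode just one cassette and compare its decay with the original's in cells given no siRNA. Track cytoplasmic as well as nuclear RNA, since removing SRSF3 sites may cost you export.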